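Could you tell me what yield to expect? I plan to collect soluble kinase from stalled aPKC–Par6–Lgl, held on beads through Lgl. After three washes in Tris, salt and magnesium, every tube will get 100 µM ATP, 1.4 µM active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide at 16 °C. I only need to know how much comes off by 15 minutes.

You are washing an enzyme caught between catalytic steps, and washes can remove a small ligand while sparing the protein contacts. Here they will probably take ADP out of much of the kinase. ATP could then enter unassisted, which would mislead anyone asking whether release needs the regulators.

Your question, though, concerns only the endpoint with everything present. Emptied kinase leaves with ATP alone, and ADP-loaded kinase leaves within 15 minutes when ATP, Cdc42 and Crumbs are supplied together. Both end up in your supernatant, whatever their proportions. Expect nearly complete release, and wash and elute just as you planned.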